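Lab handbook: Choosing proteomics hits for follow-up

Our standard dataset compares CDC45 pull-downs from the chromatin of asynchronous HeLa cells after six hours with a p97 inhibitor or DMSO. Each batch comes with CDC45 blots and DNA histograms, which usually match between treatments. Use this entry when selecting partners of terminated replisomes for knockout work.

Six hours of p97 inhibition is long enough for cells to have nearly stopped, apparently in every phase, which leaves histograms matching. Your hits may therefore bind stalled forks.

1. Label sister dishes with 10 µM EdU for 20 minutes before treatment, and fix one. This records where the S-phase cells started.
2. Wash and add inhibitor or DMSO, so that only the original cohort carries label.
3. Fix at three hours, six hours, and when controls finish S phase, to reveal any delay.
4. Stain EdU and DNA. For undivided labelled cells, compute (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Its rise measures progress, and controls must move from around 0.5 towards 1.
5. Pulse separate dishes with EdU at the endpoint, because synthesis must also be normal before you attribute enrichment to termination.
6. If treated cells fall behind, prioritise hits that recur after LRR1 or UBXN7 depletion. These depletions can retain replisomes without reducing synthesis, whereas matching DNA content cannot exclude stalled forks.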